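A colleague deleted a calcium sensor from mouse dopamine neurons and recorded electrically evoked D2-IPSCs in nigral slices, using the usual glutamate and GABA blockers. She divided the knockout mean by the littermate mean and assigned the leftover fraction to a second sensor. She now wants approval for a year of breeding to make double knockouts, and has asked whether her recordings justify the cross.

These currents arise when an electrode excites both dopamine neurons and nearby norepinephrine axons, whose transmitter also reaches D2 receptors. Her deletion leaves those axons working. Their contribution, modest in littermates, could be about half of what she credits to a second sensor.

The cross should wait. She should record both genotypes in 1 µM UK14,304, an α2 agonist that inhibits those axons, confirm recovery in 1 µM idazoxan, and divide the knockout's drug-resistant mean by the control's. That remainder should guide the decision, although lingering protein could also explain it.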